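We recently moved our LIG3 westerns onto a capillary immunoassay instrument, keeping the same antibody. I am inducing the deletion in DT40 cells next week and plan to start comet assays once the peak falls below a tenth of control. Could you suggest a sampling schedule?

Replace the peak threshold with an activity criterion. Antibody signal can linger after ligation collapses on days 2 to 3, and waiting risks apoptotic comets from about day 4.

Sample daily, adding day 3.5. Incubate whole-cell extracts with cohesive-ended linear plasmid and compare the fraction joined with control dilutions. Start comets when joining bottoms out, before apoptosis climbs. The extract reaction depends mainly on LIG3, but comets may resolve normally through LIG4 and LIG1. Results differ between labs, so check peak, activity, and cell death side by side.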